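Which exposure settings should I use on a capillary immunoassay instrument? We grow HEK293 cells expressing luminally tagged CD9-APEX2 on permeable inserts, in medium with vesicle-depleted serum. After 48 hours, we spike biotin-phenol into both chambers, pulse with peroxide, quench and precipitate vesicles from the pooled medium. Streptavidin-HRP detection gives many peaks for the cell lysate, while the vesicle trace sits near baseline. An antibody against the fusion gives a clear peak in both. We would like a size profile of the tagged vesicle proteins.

**Best answer:** Your vesicles were still dispersed through the chamber medium when the peroxide went in. Under those conditions, cells can label strongly while vesicles acquire no detectable biotin, despite carrying the enzyme. Dilution is the suspected reason, although cells and medium might also use up peroxide or quench radicals. Neither later precipitation nor longer exposure can supply biotin that was never attached.

Move the reaction to after the isolation. Draw off the medium with no reagents added, and spin it at 300 × g for 10 minutes and 2,000 × g for 20 minutes. Reduce the volume roughly tenfold by ultrafiltration, then bring the vesicles down with polymer. Gently cover the unlysed pellet with 500 µM biotin-phenol for 30 minutes, followed by 1 mM H2O2 for one minute. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide before lysis. The inserts get their own reaction.

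This advice rests on limited conventional blot evidence, so run a peroxide-free pellet in a neighbouring capillary and look for broad signal well above it.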